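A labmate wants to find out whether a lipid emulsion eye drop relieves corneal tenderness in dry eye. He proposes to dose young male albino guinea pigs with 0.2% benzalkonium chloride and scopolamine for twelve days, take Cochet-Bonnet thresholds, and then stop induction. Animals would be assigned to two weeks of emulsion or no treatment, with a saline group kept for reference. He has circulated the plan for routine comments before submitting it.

He should keep induction going and take the baseline on day 21. Day 12 is too close to the stage, around day 10, when people working with this regimen see swollen, sometimes ulcerated corneas that hardly respond to touch. He could easily read that as lasting nerve loss. With uninterrupted dosing, most swelling and ulceration subside, and the cornea is hypersensitive from day 21 through day 35.

The emulsion belongs on days 22 to 35, with both inducing agents continued. This is a schedule that works, though whether stopping induction would do as well is untested. The corneal injury is severe, so he must first agree on veterinary monitoring and humane endpoints.

He should randomize when ulcers have largely healed and model animals blink at a longer, softer filament than the saline group. His concurrent untreated group is essential, since sensitivity tends to keep growing. Lower sensitivity means relief only if the surface and nerves have not deteriorated. I recommend submitting the plan with these changes.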